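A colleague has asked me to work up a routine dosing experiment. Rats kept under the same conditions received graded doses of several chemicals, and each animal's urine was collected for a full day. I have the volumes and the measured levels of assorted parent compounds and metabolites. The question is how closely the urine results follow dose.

I will start with concentration. Converting to amount sounds cleaner, yet it can worsen most of a panel, probably because little dilution remains under these conditions and volume brings collection error. Even polar metabolites may lose, or gain mere hundredths in R².

Support for this is limited, so I will check each analyte by regressing log concentration on log volume after removing dose-group means from both. I will adopt concentration × volume only where the slope falls below −0.5 and bootstrapping animals within groups shows a convincing R² gain.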